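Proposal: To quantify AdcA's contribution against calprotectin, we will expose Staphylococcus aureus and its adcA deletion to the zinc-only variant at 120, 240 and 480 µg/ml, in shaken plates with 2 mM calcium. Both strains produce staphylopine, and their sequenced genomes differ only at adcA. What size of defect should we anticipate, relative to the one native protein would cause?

Review: A stray second mutation would be the usual concern, but sequencing disposes of that. I am more interested in your use of a partly disabled reagent to represent the whole one. Abolishing a binding activity hands its targets back to the culture, and they may disturb a process that was working well.

The returned targets here are manganese and ferrous iron, and the process they probably disturb is staphylopine-mediated zinc uptake, your mutant's fallback. Expect the mutant to lag at the top dose, even though it may match its parent under native protein. The size in your strain must be measured, but the likely error is to give AdcA too much credit.

Zinc-only calprotectin changes which metals cells encounter, so it cannot serve as a mild substitute. Please run the main series with wild-type protein, extending the doses until they cover no inhibition through strong inhibition of the parent. Express growth relative to each strain's untreated control, and label any variant results as AdcA's contribution when other metals remain available.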